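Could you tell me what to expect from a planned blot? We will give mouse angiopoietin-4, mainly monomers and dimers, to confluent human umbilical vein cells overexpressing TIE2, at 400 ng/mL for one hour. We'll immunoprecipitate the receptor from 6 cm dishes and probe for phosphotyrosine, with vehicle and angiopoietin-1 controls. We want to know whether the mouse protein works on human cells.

Most people would worry about having too little receptor to detect, but overexpression takes care of that. I am more concerned that one band will represent molecules from every part of the cell. When a change occupies a small territory, measuring the whole makes it look slight. In fly follicle cells, myosin phosphatase gathers rhythmically in one patch at the expense of its surroundings, yet the average across that cell surface looks steady.

Your patch is the cell-cell junction, where this ligand can activate TIE2 while most receptor stays unphosphorylated. Expect a faint or baseline band, probably because that majority dilutes the signal. You could mistake this for species restriction, and a strong angiopoietin-1 lane won't establish sensitivity to weak agonists.

Make the call from junctional staining. Treat confluent coverslips in parallel and label total TIE2 and phospho-Tyr992. Trace several hundred contacts per condition, blind to the phospho channel, subtract background, and divide phospho by total. If that ratio exceeds vehicle across at least three experiments while the blot stays nearly flat, report weak, junction-localized agonism.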